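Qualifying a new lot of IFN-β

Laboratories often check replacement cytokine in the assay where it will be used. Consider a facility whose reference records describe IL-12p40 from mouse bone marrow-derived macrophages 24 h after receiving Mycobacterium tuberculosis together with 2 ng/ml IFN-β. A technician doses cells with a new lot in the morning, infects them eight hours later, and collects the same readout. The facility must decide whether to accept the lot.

The usual rule accepts a lot that lowers p40, but here it could reject active material. IFN-β given 8–12 h before infection can raise p40 and TNF-α despite inducing IL-10, whereas addition at infection lowers both. Retest the old and new lots side by side, adding each with the bacteria. Divide treated p40 by the infection-only value, and accept the new lot if both suppress comparably across independent runs. Pretreatment needs its own locally verified criterion, since evidence for enhancement is limited. Receptor-deficient controls likewise need their own baseline and prediction.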